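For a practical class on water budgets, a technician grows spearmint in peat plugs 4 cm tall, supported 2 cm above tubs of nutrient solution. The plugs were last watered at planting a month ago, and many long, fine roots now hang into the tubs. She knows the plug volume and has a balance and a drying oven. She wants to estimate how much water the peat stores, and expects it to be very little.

Stored water reflects supply as well as loss. Assuming that the plugs are dry sets the supply to zero, but roots can carry liquid along their outer surfaces.

Wet, parallel roots are pulled together by surface tension, and just three can enclose a narrow channel. In a fully wettable channel, water rises about h = 15/r, with height and radius in millimetres. A radius of 0.5 mm gives 30 mm, enough to cross this 20 mm gap.

Once connected, peat approaches a suction of 0.1 kPa per centimetre above the liquid. These plugs extend from 2 to 6 cm above it, giving only 0.2 to 0.6 kPa. Peat stays near saturation at such weak suction, provided the wick keeps up with losses. A plug can thus dry after planting and later exceed 70% water by volume, while an unconnected one may drop below 30%.

Because the connection forms plant by plant, the estimate must be built by class.

1. Confirm the gap and plug height, and view the roots where they hang, since raising them can make bundles.
2. Count plugs with no roots in solution, with separate roots, and with a continuous wet bundle.
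3. Oven dry peat from all three classes. Percent water equals 100 × grams lost / plug volume in cubic centimetres.
4. Multiply each class's mean grams of water by its count, and add the products to obtain total storage.
5. Report the counts, moisture and capillary connections alongside that total. Sample newly planted plugs too if the budget covers the whole month.

The expected percentages have little evidence behind them and may differ for mint or water-repellent peat. To test the mechanism, she can part a few bundles and see whether those plugs dry relative to the rest.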